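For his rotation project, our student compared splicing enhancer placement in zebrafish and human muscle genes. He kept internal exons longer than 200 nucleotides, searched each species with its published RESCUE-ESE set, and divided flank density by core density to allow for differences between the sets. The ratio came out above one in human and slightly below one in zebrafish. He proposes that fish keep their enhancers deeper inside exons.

The ratio corrects for how often a set matches overall, but it cannot correct a set that prefers the wrong sequences. Roughly nine-tenths of the zebrafish hexamers are absent from the human set, and that portion is C-rich and A-poor. It favours residues depleted at exon ends, which could by itself push the ratio below one.

He should redo the work in this order.

1. Check A and C content in shared and unshared hexamers against coding sequence and verified enhancers.
2. Obtain slopes of amino acid frequency against boundary distance, using codons 2 to 34 of codon-trimmed half-exons. Separate the twofold and fourfold blocks of arginine, serine and leucine.
3. Express each group's codon count across hexamer frames as a z-score, using random sets that follow genomic codon usage.
4. Calculate Spearman's correlation between scores and slopes, which should be negative, and correlate the two species' slopes.

Matching slopes with a reversed fish correlation implicate the set. He should then validate the human and shared hexamers and apply each to both species. The unusual motifs deserve separate reporting, since some might be real enhancers at weak splice sites.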